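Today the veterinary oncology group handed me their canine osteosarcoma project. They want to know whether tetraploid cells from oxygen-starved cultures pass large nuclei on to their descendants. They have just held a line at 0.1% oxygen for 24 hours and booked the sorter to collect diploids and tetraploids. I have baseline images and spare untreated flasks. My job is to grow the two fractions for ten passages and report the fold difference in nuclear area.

My main decision is the denominator. The sorter reports DNA content today, but those diploids keep their history of hypoxia. They could look normal now and enlarge over later passages, while never-exposed diploids stay unchanged. Doubling nuclear volume at constant shape gives about 1.6 times the area, yet if both exposed fractions enlarge, their ratio will sit near one and I will miss the effect.

First, I will sort diploids and tetraploids from the untreated flasks as well. I need a cell cycle reporter, because diploid G2/M and tetraploid G1 cells contain equal amounts of DNA. I will check each fraction's purity immediately.

Second, I will image all four fractions and the parental line just after sorting, every few passages, and at passage ten. Anyone needing exposed cells that are still diploid should take them early and verify ploidy.

Third, I will convert each area to log2(area / reference median), with unexposed diploids of the same passage as the reference. Untreated parental cells are my fallback.

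Fourth, I will choose one set of bins from the pooled values, allowing for large nuclei in either exposed fraction. Each group gets a median ratio and a proportion above the reference's 95th percentile.

Fifth, I will confirm that the reference holds steady. If the exposed fractions meet, the early images will tell me which moved. Late overlap alone would not show a bad sort or tetraploid reversion.

Finally, I will confirm ploidy by DNA cytometry or chromosome counts and repeat the sort independently, since a few stray tetraploids could overgrow a diploid culture. Any later functional assay will also carry a record of exposure and passage.

The evidence for this drift is limited to nuclear size in one Ewing sarcoma line. These dog cells may behave differently, especially if they arrest when tetraploid, and my time course will test that.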